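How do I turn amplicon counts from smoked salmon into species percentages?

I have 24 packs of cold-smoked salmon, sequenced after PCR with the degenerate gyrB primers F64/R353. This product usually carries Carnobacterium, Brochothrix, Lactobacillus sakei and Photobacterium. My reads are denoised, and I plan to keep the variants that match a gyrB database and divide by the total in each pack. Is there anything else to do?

Best answer: Yes, add parE to your database and count it. Your primers amplify this paralogue in Firmicutes, where it gives about 70–95% of Carnobacterium reads and 80% of Brochothrix reads. Photobacterium yields only gyrB. Your filter would therefore cut Carnobacterium counts 3- to 20-fold while leaving Photobacterium untouched, which could reverse their ranking.

Take both genes from several genomes per species, trim them to the amplicon, and label them by gene and species. Search them together, choosing identity cutoffs from the distances within and between species, since 98% can reject true members. Then calculate:

Species percentage = 100 × (its gyrB reads + its parE reads) / (all gyrB and parE reads in that pack).

Two genes may sound like double counting, but the sum does not appear to inflate these species, so don't divide by two. Validation is still sparse, and Brochothrix can come out far too low even after summing. Run a mock community, compare a few packs with 16S, and call the percentages semiquantitative.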